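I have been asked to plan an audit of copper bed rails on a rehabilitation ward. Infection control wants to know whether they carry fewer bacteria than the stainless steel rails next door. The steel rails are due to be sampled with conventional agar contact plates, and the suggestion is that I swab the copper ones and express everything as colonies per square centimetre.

Shared units won't make those counts comparable. On copper inoculated with some bacteria, swabs often give hundreds of times fewer colonies than pressed Petrifilm, although the two nearly match on heavily inoculated steel. I don't know that agar plates on working rails behave likewise, but I should allow for it, since swabbing could flatter the copper. That gap is also too unstable to convert away.

I'll use contact plates on both rail types, match the time since cleaning, and state the method. Any swabbing will cover both wards and get its own table.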